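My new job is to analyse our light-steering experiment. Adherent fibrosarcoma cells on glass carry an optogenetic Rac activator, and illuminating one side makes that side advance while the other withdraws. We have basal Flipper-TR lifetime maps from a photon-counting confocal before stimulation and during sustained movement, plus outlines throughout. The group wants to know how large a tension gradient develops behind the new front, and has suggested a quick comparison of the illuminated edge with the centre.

That quick number would credit the light with a signal that was already there. On glass, even an inactive edge has a high-lifetime rim about 1–2 µm across. The likely reason is that the section catches unadhered membrane, which reads roughly 0.25 ns longer. I am looking for only about 0.2 ns in total, so I could double the apparent effect or find one in an unresponsive cell.

What distinguishes protrusion is its reach, a nearly straight decline over at least 10 µm. I'll measure that as follows.

First, I'll use the outlines to label the sectors that actually advance and retract, and examine the corresponding sides before stimulation.

Second, I'll average each sector's lifetimes in 0.5 µm steps of distance d from the nearest edge, using each frame's own outline.

Third, I'll pool the retracting profiles and see where they become level. That sets how much to exclude at the front as well, probably 2–3 µm. This is the choice that matters most.

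Fourth, I'll fit τ(d) = a − G·d for each cell from that boundary to 10–12 µm, ending sooner if the pooled curves plateau. The same interval must serve before and during illumination.

Finally, I'll report G and its change in ns/µm. Persistent movers should be somewhere around 0.01–0.02.

These boundaries come from profile shapes and have no formal validation, so I need checks. The retracting side should have almost no slope, and excluding one more micrometre should hardly affect G. I'll also ask for a dish treated with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide, which should keep the rim but lose the long decline.

Rac can produce very thin lamellipodia, where both membranes may contribute past my boundary. I'll therefore describe the correction as approximate.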